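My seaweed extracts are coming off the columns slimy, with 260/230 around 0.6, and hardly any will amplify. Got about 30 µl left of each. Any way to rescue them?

Yes, most can probably be rescued, and dilution alone may do it. The slime is almost certainly seaweed polysaccharide, which inhibits PCR. Polyphenols, especially in browns, and guanidine from the columns may add to the low 260/230. Try these in order on three or four extracts before committing the rest.

1. Dilute 2 µl to 1:10, then 1:100 and 1:500, using a cut tip for the slimy stock. Use 1 µl per 25 µl PCR with 0.4 mg/ml BSA and 35 to 40 cycles, and an inhibitor tolerant polymerase if you have one. Alongside, spike 1 µl of neat extract into a control PCR that normally works. If that fails, you've confirmed inhibition. If it works, suspect too little DNA or the primers.

2. If dilution isn't enough, clean half of the extract with CTAB. Bring it to 100 µl with TE, add 100 µl of 2% CTAB buffer containing 1.4 M NaCl and 1% PVP, then add 15 µl of 5 M NaCl to keep the salt high. Heat at 65 °C for 15 minutes and extract with an equal volume of chloroform:isoamyl alcohol (24:1) in a hood, leaving the interface behind.

3. Precipitate the upper phase with 0.7 volumes of isopropanol and a little glycogen at room temperature, since chilling brings down more contaminants. Spin for 20 minutes at full speed, wash twice with 70% ethanol, and dissolve in 20 µl of 10 mM Tris. Test it neat and at 1:10.

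4. If you'd rather avoid chloroform, dilute the extract, spin out any gel, and try a bead cleanup or an inhibitor removal column. The latter is particularly useful for brown-tinted extracts. Another ordinary silica column often carries the slime through again.

Judge success by PCR, because the ratio is unreliable at low DNA concentrations and can stay poor in usable extracts. For any that still fail, re-extract with CTAB from only 5 to 10 mg of dried young tissue, as overloading is the usual source of slime.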